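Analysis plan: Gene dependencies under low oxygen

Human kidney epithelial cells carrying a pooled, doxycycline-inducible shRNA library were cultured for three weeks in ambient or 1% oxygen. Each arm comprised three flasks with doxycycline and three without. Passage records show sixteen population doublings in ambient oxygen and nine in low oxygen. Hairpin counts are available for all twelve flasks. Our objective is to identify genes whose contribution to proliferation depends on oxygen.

Hairpin depletion may plateau, for example when some cells escape silencing. Per-doubling scores would then exaggerate dependencies in the low-oxygen arm. We will therefore plot ambient against low-oxygen log2 fold changes, retaining linear scaling only if the trend is straight with slope near 16/9.

Failing that, we will estimate doublings for each adequately covered hairpin as n = m + log2((x + 0.5)/b). Here m is the flask's population doublings, x is induced counts per million, and b is the arm's uninduced mean on that scale. All induced flasks will be normalized jointly by cyclic LOESS, yielding n*. Their counts will be reconstructed as b × 2^(n* − m), returned to their original depth, and rounded.

DESeq2 will test the oxygen-by-exposure interaction. Exposure will be doxycycline status if the corrected slope is near one, or doublings under induction if it remains near 16/9.

Because this correction is borrowed from CRISPRi and lacks benchmarking, we will check that interactions center on zero across depletion levels and retest leading hairpins singly. We will draw no conclusions about library-wide oxygen effects, which alignment can remove.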